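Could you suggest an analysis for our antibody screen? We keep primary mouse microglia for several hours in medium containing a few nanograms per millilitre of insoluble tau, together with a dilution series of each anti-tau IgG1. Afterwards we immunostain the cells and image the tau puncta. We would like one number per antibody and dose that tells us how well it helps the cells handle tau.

The tau visible in a fixed cell is whatever has entered and has not yet been degraded. Fcγ receptor engagement promotes lysosomal clearance, so a useful antibody may leave only one to two thirds of the control signal. Complexes that cannot engage the receptors can build up to about twice control. Sorting by brightness could therefore reverse your ranking.

Make net lowering your number. Take S as above-background tau spot area per viable cell, and compute 1 − S(candidate)/S(isotype) at matched doses within each preparation. Higher scores are better. Compare the curves across three preparations.

Dim cells could also reflect blocked entry or a hidden epitope, so detect with a non-mouse antibody that binds far from your candidates' sites. Then test an effectorless D265A version of each hit. A rebound with the same variable domains argues against masking. Look also for rescue by bafilomycin A1, including inhibitor wells without antibody, since basal degradation is blocked too.

The evidence for this pattern is narrow, so let these controls establish the direction in your cultures.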